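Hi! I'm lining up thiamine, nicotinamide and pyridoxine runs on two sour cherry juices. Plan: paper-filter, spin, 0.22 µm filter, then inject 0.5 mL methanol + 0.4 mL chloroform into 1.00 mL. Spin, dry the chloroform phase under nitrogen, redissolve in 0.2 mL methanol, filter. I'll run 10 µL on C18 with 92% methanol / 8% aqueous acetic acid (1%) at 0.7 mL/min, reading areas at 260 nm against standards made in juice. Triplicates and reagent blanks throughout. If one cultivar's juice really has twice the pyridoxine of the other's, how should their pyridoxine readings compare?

They probably won't read 2:1, because you won't get a separate pyridoxine peak. At 92% methanol, C18 barely retains these polar vitamins, so they will elute together near the solvent front, along with any UV-absorbing juice phenolics that survive extraction. Similar backgrounds would pull the ratio towards 1:1, while different ones could push it either way. Reagent blanks contain no juice compounds, and standards in juice can't separate overlapping signals.

Start with mostly aqueous buffer on a water-compatible C18, then run a gradient and confirm separation with individual standards and spiked juice. Read pyridoxine near 290 nm, or by fluorescence, and check recovery, since little will enter chloroform.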